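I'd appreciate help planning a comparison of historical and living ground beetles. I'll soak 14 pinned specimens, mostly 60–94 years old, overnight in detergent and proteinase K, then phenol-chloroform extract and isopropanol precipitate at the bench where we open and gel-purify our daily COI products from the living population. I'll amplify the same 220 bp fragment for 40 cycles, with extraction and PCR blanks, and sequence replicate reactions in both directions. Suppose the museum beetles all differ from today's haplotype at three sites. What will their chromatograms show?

On the face of it, you should see clean traces with the historical base at each of the three sites, confirmed in both directions.

The difficulty is your bench. Opening and gel-purifying COI products every day contaminates pipettes, racks and surfaces with exactly the fragment you want to amplify. A microlitre of product holds roughly ten billion or more intact copies, so an invisible trace can supply thousands. DNA in beetles pinned for 60–94 years is mostly broken into pieces shorter than 220 bp, leaving few amplifiable molecules and sometimes none. Modern amplicon entering during extraction will precipitate with that DNA, can easily outnumber it, and will amplify readily over 40 cycles.

Replicates from a contaminated extract will agree, as will forward and reverse reads. Your extraction blanks may well reveal the problem, but they cannot prevent it, and clean blanks would not exclude sporadic contamination.

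So expect many, possibly all, readable chromatograms to show today's haplotype, with double peaks at the three sites where genuine template competes. A well-preserved specimen might give the true sequence, but overall you could wrongly conclude that the population has barely changed.

Before soaking any specimens, move extraction and PCR setup to a room that has never handled these products, with dedicated equipment and fresh reagents. Use shorter overlapping amplicons, and confirm key haplotypes from independent extractions.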